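A structural biologist naturally assumes that a kinase phosphorylates the site designed for it. But tether a peptide to the phosphate-recognizing protein 14-3-3, and you may find the tether bound in the peptide's place, probably because it picked up a phosphate as well.

Someone running a Western blot assumes that heat and detergent merely unfold proteins. With proteins that cross the membrane many times, they can also produce an aggregate, whose band grows at the monomer's expense. You see the pattern: we ask a treatment for one change, and the molecule undergoes a second.

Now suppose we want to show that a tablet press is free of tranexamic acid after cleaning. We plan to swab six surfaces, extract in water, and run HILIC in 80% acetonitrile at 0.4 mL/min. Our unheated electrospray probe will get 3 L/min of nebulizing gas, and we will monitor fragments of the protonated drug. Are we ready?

Our treatment is the spray, and the change we ask for is protonation. The second change is attachment of acetonitrile, and the protonated drug dwindles as the monomer did. We could pass a dirty press.

No analogy tells you which knobs matter, so learn this part. On such a source, more nebulizing gas and faster flow can leave almost nothing but adduct, even as total signal climbs. Hard drying may not bring the protonated ion back. And whereas those biologists must avoid their extra species, we can measure ours. Scan a standard through the column, starting at 0.1 mL/min and 1.5 L/min of nebulizing gas. If the adduct prevails with strong drying, quantify with 199.3 → 95.1, confirm with 199.3 → 123.2, and validate using swabs spiked at the cleaning limit.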